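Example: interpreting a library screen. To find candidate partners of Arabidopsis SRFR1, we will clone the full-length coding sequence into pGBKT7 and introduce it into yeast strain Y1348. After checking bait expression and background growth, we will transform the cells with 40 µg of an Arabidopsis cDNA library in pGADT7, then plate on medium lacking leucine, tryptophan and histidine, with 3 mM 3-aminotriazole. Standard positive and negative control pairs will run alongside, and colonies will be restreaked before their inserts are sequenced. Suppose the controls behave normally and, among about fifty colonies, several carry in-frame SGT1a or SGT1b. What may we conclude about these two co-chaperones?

Growth without histidine indicates HIS3 activation. The bait has been checked for background, 3-aminotriazole suppresses leaky growth, and restreaking removes colonies that cannot sustain it.

Might the SGT1 fusions activate the reporter without SRFR1? Every prey already carries an activation domain, so it would also need a way to reach the promoter, by binding either the DNA or something sitting there, such as the Gal4 portion of the bait. SGT1 proteins are chaperone adaptors with no recognised DNA-binding domain, which makes this unlikely. Recovering in-frame clones of two different paralogues also argues against a chance yeast mutation or an aberrant insert. The usual retransformation with bait and empty pGBKT7 will confirm bait dependence, and there is little reason to expect it to fail.

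We may conclude that SGT1a and SGT1b are good candidate partners of SRFR1, identified by a two-hybrid interaction in yeast. Both merit follow-up by co-immunoprecipitation from plant tissue.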